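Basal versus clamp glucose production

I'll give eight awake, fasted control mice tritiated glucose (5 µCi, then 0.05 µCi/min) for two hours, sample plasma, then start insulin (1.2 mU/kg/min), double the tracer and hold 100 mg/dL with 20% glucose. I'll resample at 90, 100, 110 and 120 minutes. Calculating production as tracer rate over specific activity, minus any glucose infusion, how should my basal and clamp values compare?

Both estimates assume steady specific activity, so I first check whether each period has time to reach it. A mouse's glucose pool is roughly 250 to 300 mg/kg and turns over at roughly 15 to 25 mg/kg/min, giving a time constant of 10 to 20 minutes. Two hours leaves almost nothing of the priming excess, and 90 minutes allows about five or more time constants after the switch. Doubling the tracer also offsets dilution by the unlabelled infusion. Even a 10% drift across the 30-minute sampling window would imply an error of only about 1 mg/kg/min, against an expected suppression of several. With glucose and its infusion rate stable, the equation should hold, and the four samples will show whether it does. Basal and clamp specific activities need not be equal.

The other difference is tritiated water, which accumulates with time and so would not cancel between periods. Counting it would inflate specific activity more during the clamp and exaggerate suppression. Assuming the usual 3-tritiated glucose, however, the standard step of drying deproteinised plasma before counting removes it, and little label recycles into glucose.

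I therefore expect clamp production to be clearly below basal, with partial suppression because 1.2 mU/kg/min is a low insulin dose for a mouse. As rough figures, basal production might be 12 to 20 mg/kg/min and fall by 30 to 70%, depending on strain and fast length. For example, a basal value of 16 could become a total clamp appearance of 22 with 14 infused, leaving endogenous production of 8 mg/kg/min. Specific activity would then settle about 45% above basal, which is fine. I would use the calculation as planned, with 0.05 µCi/min for basal and 0.10 µCi/min for the clamp.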